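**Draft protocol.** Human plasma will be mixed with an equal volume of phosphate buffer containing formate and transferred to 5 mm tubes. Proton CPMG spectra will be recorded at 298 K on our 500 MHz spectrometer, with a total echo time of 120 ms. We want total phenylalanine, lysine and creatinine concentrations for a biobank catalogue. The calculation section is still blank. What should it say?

**Comments.** This acquisition separates wanted from unwanted molecules by how quickly their signals die away. Such a separation leaks whenever the two kinds associate, because the small partner then decays faster as well. With rapid exchange, faster decay produces both a smaller peak and a broader one.

Your three metabolites bind plasma protein, so uncorrected catalogue entries would be too low, by amounts that vary among donors. Their broadening can be used to estimate the totals. At 600 MHz and 80 ms the multiplier is about 1 + 0.567 × excess width in Hz, but that slope is empirical and can't be assumed at your settings. I suggest these steps:

1. Calculate visible concentrations against an electronic reference, including the twofold dilution.
2. Fit half-height widths for each metabolite and formate in every sample, and in protein-free standards matched for buffer, temperature and apodization.
3. Define excess width as the metabolite's sample-minus-standard difference, less the same difference for formate, which tracks shimming.
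4. At your own settings, titrate 0 to 18 g/L albumin into about 6 mM TSP containing formate. Regress the ratio of protein-free to observed TSP area against its excess width.
5. Multiply each visible concentration by the factor read from that line, and check a subset against methanol extracts, aiming for agreement within about 10%.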